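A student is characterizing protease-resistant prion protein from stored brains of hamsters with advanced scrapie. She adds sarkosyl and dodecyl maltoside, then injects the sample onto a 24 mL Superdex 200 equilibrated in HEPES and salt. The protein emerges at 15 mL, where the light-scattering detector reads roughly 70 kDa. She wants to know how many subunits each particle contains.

Such data can arise when large prions adsorb to the matrix and the sample's micelles, travelling behind, release them near BSA. This mechanism is inferred, and laboratories report mixed results, so check each preparation.

**1. Does the detector establish that these are dimers or trimers?**

No. Micelles weigh about 70 kDa and may outnumber protein particles ten thousandfold. She should inject detergent alone at the same concentration. If the scattering peak recurs, she cannot assign its mass to protein.

**2. Which measurement would settle the size?**

Sedimentation would, because it avoids the matrix. She should run the load and peak on velocity gradients beside monomer and size standards, including one gradient with detergent. Matching sample density to the gradient's top prevents reaggregation at an interface. Small oligomers remain near the top. If most protein outruns thyroglobulin, she reports "mostly multimers above 665 kDa".

**3. Does the source change her expectation?**

Yes. Protease-resistant particles from advanced disease are mostly hundreds of kilodaltons to megadaltons, depending on the lab. Small oligomers can predominate in early infection or after in vitro amplification.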